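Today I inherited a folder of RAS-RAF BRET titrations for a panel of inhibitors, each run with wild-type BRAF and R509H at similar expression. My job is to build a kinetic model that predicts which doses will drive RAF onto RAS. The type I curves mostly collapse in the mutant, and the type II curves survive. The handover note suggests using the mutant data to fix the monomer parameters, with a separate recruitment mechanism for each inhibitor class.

I should get each compound's affinity for both proteins before fitting anything. R509H can weaken type I binding severalfold while leaving type II binding intact. If I assume equal affinities, my model will assign any lost occupancy to lost dimerization, and every dose prediction will inherit that error.

I'll request time-resolved FRET tracer displacement on the purified domains, with a separate tracer Kd for each, and compute Ki = IC50 / (1 + [tracer]/Kd). IC50 values near the protein concentration could hide a difference, so those need repeating with less protein. Wherever the mutant binds more weakly, I need the BRET doses extended accordingly. I can't borrow a correction factor, since shifts on an isolated domain may not explain the whole cellular loss.

I also need cellular dimerization curves, because type II compounds can still dimerize R509H. Then I'll compare mutant-to-wild-type ratios for Ki and both EC50 values, alongside raw amplitudes.

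Only curves with preserved binding and eliminated dimers will count as monomer data. If none qualify, I'll carry both mechanisms forward and mark the requirement unresolved.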